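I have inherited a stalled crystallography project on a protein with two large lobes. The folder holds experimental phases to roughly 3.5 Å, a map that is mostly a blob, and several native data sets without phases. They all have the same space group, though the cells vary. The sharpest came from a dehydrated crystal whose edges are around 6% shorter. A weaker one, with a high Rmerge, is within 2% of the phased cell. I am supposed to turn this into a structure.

My instinct is to average across crystals with the sharpest set. But what would that require? The density inside my mask must match in both, and 0.94 cubed is 0.83, so that cell has lost 17% of its volume. If the lobes twisted to fit, refining one operator won't rescue me, and I can't yet define one per lobe.

So the close cell goes first. Its Rmerge may just reflect high multiplicity. I'll check I/σ and Rpim ≈ Rmerge/√(multiplicity − 1).

I need a density-modified map, tentative helices, a mask around them and consistent indexing. Then I'll give DMMULTI the partner's amplitudes and sigmas and let a near-identity operator refine. New secondary structure would tell me it is working.

The sharp data come afterwards. I'll cut out each lobe's improved density and run molecular replacement with the pieces separately, which avoids the errors of my crude coordinates. I'll build only if the combined phases make both lobes readable, and watch Rfree.

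Shrinkage doesn't prove bending, so I'll compare the lobe positions at the end.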